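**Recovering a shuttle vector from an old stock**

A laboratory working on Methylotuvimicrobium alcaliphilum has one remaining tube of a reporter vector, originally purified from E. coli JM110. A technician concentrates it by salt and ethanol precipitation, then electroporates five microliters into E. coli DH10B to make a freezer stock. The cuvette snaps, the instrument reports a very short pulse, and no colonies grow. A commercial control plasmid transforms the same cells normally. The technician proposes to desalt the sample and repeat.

The proposal is correct. The source of a plasmid deserves first attention when the cells being pulsed are M. alcaliphilum, in which DNA lacking Dcm methylation can fail entirely. Here, however, the recipient is E. coli DH10B, which accepts DNA from JM110 in routine cloning. The vector's eventual destination has no bearing on this step.

The snap and shortened pulse indicate arcing, most likely from salt left after precipitation. The ordinary remedy applies:

1. Clean the DNA on a spin column and elute it in water.
2. Add about one microliter to a fresh aliquot of cells in a new, chilled cuvette.
3. Remove bubbles, dry the outside and pulse at the usual E. coli setting.
4. Add SOC medium immediately, allow about an hour for recovery and plate on selective agar, with positive and no-DNA controls.

Verify the plasmid from a resulting colony before freezing the culture. Because DH10B is Dam⁺ Dcm⁺, this stock will also supply suitable DNA for later work in the methanotroph.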